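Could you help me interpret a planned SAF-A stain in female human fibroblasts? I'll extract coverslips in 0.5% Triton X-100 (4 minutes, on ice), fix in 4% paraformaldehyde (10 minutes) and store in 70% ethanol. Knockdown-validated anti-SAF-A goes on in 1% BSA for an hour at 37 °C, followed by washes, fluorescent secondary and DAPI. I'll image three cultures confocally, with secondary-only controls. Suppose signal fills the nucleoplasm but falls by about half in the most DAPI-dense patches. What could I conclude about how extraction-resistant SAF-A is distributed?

The tempting reading is that compact chromatin holds half as much extraction-resistant SAF-A. If that proved wrong despite clean controls, the likeliest failure would be antibody binding. Knockdown establishes specificity and secondary-only coverslips establish background, but neither shows that SAF-A is equally detectable everywhere. An epitope buried in crosslinked chromatin and RNA would be missed in all three cultures.

Masking would need to hide only half the otherwise detectable epitopes to produce the entire dip. Triton extraction and warm incubation help antibodies penetrate, but do not necessarily expose a protein that oligomerises with RNA and is then fixed within that mesh. Moreover, in female human fibroblasts, one of the densest DAPI patches is usually the inactive X. SAF-A associates with XIST RNA there, and tagged SAF-A can appear enriched on that chromosome. A dim Barr body therefore makes twofold masking a serious possibility. Real depletion remains plausible in other, RNA-poor heterochromatin, but would look identical.

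The supported conclusion is that antibody-accessible, extraction-resistant SAF-A is widespread in the nucleoplasm and lower in dense chromatin. The protein itself could be undiminished there, or even enriched on the inactive X. Distinguishing these possibilities requires parallel coverslips given antigen retrieval, such as hot citrate, with the inactive X identified by H3K27me3 and scored separately. Ideally, fluorescently tagged SAF-A at near-endogenous levels would also be imaged after the same extraction. A dip that fills in would indicate masking, whereas one that persists with both methods would support depletion.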